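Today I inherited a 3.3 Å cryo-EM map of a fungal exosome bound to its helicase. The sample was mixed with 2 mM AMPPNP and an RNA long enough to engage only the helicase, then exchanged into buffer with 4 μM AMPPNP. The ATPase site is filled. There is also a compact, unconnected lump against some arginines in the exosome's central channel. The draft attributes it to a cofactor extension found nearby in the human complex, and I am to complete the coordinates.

Before building any extension, I should ask what this channel was exposed to. It normally grips RNA, our substrate cannot reach it, and it sat in millimolar AMPPNP. A second copy of the analog could have stayed there. Buffer exchange does not guarantee removal, and an occupancy calculated from 4 μM and a guessed Kd would prove nothing.

I will list all the ingredients at their peak concentrations, then size the lump against the nucleotide in the ATPase site. If they match, AMPPNP goes in first. I want to see a flat base packed against something and phosphates reaching those arginines. Other additives and ions get the same test, with one half-map for refinement and the other held back. Protein would take priority if I found secondary structure or a link to a chain, and even then I would check that our fungus has the human extension.

A good fit gets reported as a likely product of reconstitution in 2 mM AMPPNP, with no regulatory story. An ambiguous one stays unbuilt. How often this happens is unknown, so I will request a sample made without the analog.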